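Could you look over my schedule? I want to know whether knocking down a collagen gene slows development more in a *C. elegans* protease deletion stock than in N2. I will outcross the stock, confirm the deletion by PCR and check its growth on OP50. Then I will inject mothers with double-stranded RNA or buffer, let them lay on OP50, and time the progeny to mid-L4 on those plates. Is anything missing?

Your RNA goes in by injection, so the worms eat OP50 from validation through scoring. Extra checks matter when the food changes. RB2355, for instance, is severely delayed on HT115 but not OP50, even without RNAi, because of a background *chca-1* mutation rather than its listed *lev-1* deletion. Feeding RNAi would therefore call for comparing your line, N2 and an independent allele on pure HT115. Your growth check already uses the assay food, so ordinary background controls are enough. Outcross, keep the buffer injections for both genotypes, and proceed as scheduled.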